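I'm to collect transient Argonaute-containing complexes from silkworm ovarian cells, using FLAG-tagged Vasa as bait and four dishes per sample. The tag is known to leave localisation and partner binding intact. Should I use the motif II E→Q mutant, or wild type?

Tag interference is the obvious concern, but this tag is already cleared. More interesting is that I'd be counting on a catalytic mutation to hold partners in place. That can fail when a mutation is copied between enzymes, because stopping the chemistry needn't preserve the same contacts. In DDX43, E→Q still clamps RNA with ATP present, yet brings down less Argonaute than wild type. With an untested helicase, I'd therefore start from wild type in 1 mM EDTA without magnesium or ATP, and also try magnesium plus nucleotide.

But I'm not copying anything between enzymes. My bait is Vasa, the very protein in which this trap is established, whereas its wild type lets go as it turns over ATP. I'll use the mutant and run the ordinary pull-down with its usual negative control.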